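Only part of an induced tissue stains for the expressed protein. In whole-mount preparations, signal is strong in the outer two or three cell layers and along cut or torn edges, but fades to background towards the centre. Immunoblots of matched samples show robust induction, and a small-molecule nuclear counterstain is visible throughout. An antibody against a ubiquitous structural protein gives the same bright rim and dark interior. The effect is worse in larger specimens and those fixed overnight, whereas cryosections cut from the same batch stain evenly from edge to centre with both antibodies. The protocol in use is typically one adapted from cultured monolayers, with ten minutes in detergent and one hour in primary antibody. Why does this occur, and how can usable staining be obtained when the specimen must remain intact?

The antibodies are failing to reach the centre. Even staining in cryosections shows that the protein is present throughout, and the structural control shows that the problem is independent of induction. An IgG of about 150 kDa diffuses through fixed tissue far more slowly than a nuclear dye, particularly after prolonged crosslinking, and a monolayer protocol provides neither enough permeabilisation nor enough time.

The following changes usually solve it, with the first three mattering most.

1. Fix less. Start with 4% formaldehyde for 30 to 60 minutes at room temperature for small specimens, or two to four hours at 4°C for larger ones.
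2. Permeabilise in 0.5 to 1% Triton X-100 for two hours to overnight, depending on size. Keep 0.1 to 0.3% in the blocking, antibody and wash solutions.
3. Incubate in primary for two to three days at 4°C with rocking, and in secondary for one to two days, since it faces the same barrier. Millimetre-scale specimens may need a week or warmer incubation, with 0.02% azide to prevent growth (omit it with peroxidase conjugates).
4. Wash for at least three to five one-hour changes after each antibody, so that unbound antibody can diffuse out.
5. If a sharp rim persists, increase the antibody concentration or replenish it daily, because abundant antigen can capture it at the surface.

Optimise with the structural antibody on specimens of similar size, then cut open a spare after staining and image the cut face. A dark core means penetration is still limiting. An evenly stained face means any remaining fading is optical, which calls for clearing or refractive index matching.

For dense or already overfixed specimens, try directly labelled Fab fragments or nanobodies, or a delipidating protocol such as CUBIC or iDISCO. Test the antibodies on methanol-treated cryosections before using iDISCO, as some epitopes do not survive. Score the induced protein only in specimens whose structural control stains to the centre.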